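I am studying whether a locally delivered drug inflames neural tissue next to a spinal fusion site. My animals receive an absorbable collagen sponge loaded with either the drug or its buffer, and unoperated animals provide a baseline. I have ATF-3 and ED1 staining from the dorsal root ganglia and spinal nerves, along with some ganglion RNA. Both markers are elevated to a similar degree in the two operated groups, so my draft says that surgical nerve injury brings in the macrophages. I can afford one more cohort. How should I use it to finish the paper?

Data like yours arise when two groups share both an operation and an implant. The operation stresses neurons and induces ATF-3. The buffer-soaked sponge, which macrophages clear, can also draw these cells into ganglia and nerves that it probably never contacts. Surgery without a sponge can produce just as much ATF-3 with fewer macrophages, so your draft may credit the operation with part of the implant's effect.

1. Above all, include animals that undergo the identical exposure and bone preparation but receive no sponge. Run them alongside fresh buffer-sponge, drug-sponge and baseline groups. Neither unoperated animals nor contralateral ganglia can substitute for them.

2. Collect tissue around day 1 for injury, day 3 for inflammatory transcripts and day 7 for macrophages.

3. Count ED1-positive cells per unit area in both ganglion and nerve. Bulk CD68 mRNA can miss a difference that counting reveals.

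4. Make three subtractions for every outcome. Surgery alone minus baseline gives the surgical effect. Buffer sponge minus surgery alone gives the implant effect. Drug sponge minus buffer sponge gives the added drug effect.

5. Interpret the markers separately. If the sponge adds macrophages while ATF-3 stays similar, surgical injury is an insufficient explanation.

6. Compare the macrophage time course with pain behavior and inflammatory gene expression. Cells that arrive as pain fades, without an inflammatory signature, may be serving resorption or repair.

The evidence for this effect is limited to a little rat work with one collagen product, so let your own implant contrast establish its size. That contrast includes the buffer, and separating the two takes a saline-soaked sponge group. Testing a drug–carrier interaction would also require drug without carrier.

Meanwhile, revise the draft to say that macrophages increased in both implanted groups with no detectable added drug effect. Identify the buffer-soaked sponge as a likely contributor that your present design cannot distinguish from surgery.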